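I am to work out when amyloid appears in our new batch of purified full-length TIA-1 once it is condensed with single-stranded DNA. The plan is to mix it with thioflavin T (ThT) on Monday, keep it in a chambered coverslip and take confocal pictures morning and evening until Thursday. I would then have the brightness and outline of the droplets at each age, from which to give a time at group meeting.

Those pictures won't give me a time. These droplets stain from the start, and they keep their shape and apparent brightness while the sample makes amyloid. I could watch all week and wrongly report nothing.

I need ThT fluorescence from the whole sample, beginning at mixing, beside a blank of dye and DNA. If it climbs clearly above the blank and levels off, I'll take the time to half-maximum, repeating with independent preparations. I'll also compare fresh and aged material by negative-stain electron microscopy. If new fibrils are there, I'll present that half-time, however the droplets look.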